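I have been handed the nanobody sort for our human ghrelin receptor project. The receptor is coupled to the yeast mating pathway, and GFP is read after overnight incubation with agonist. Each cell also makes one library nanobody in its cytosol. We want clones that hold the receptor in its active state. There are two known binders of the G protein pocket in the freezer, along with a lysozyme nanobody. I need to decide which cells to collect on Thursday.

Competition with G protein suggests dim cells, but that gate could discard my best clones. Coexpressed stabilizers can raise agonist-driven output twofold to more than tenfold with basal unchanged, apparently by helping more receptor reach the surface. Other pairs inhibit, and the evidence for enhancement is narrow. I will first titrate agonist with all three nanobodies in library format, calculating background-subtracted binder-to-control ratios at zero and maximal agonist. If the binders enhance, I will collect bright cells with agonist, then keep those at baseline without it. If they inhibit, I will collect dim cells.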